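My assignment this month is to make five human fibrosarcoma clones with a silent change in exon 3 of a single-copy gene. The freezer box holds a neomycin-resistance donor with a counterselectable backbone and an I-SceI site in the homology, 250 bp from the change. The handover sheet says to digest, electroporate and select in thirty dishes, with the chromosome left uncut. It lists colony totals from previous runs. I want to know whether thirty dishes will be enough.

Thirty is unlikely to do, and the digest is my biggest worry. With 100,000 viable cells per dish, I should plan on roughly 35 colonies from pre-cut donor, against 100 from circular donor cut within the cell. Degradation during delivery might explain this, but nobody has proved it. Tripling the cells would restore the colony count without necessarily giving me a single targeted clone. Here is my revised plan.

1. I'll rebuild the donor with the site about 1.2 kb from the change and homology on both sides. At 250 bp, perhaps only a fifth of targeted clones would keep the edit, whereas the longer spacing might preserve it in two thirds. Those estimates are shaky, the side of the cut may matter, and I can't assume that farther is better still.

2. I'll skip the digest. Each 0.8 mL electroporation gets 10 micrograms of circular donor and about 13 micrograms of nuclear-localized I-SceI expression plasmid.

3. Because my locus and pulse settings could behave differently, I'll run a pilot that also includes digested donor and uncut donor without nuclease. Empty vector will keep total DNA constant.

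4. Every condition gets several densities under G418 and about 500 cells without it. The unselected plate gives plating efficiency, and resistant colonies divided by (cells plated × plating efficiency) gives integration frequency. The old totals lack this correction.

5. I'll calculate dishes as clones wanted / (frequency × viable cells per dish × targeted fraction × retention). My placeholders give 5 / (0.001 × 100,000 × 0.001 × 2/3), or 75 dishes. The targeted fraction could be severalfold higher or lower, so I'll keep cells ready for another round.

6. I'll accept a clone only if both junctions amplify, the unmodified locus product disappears and sequencing shows the change. One junction alone could come from a donor that copied flanking DNA and integrated elsewhere. Then I'll counterselect to recover cells that have resolved the duplication, and sequence again, because the edit can leave with the backbone.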